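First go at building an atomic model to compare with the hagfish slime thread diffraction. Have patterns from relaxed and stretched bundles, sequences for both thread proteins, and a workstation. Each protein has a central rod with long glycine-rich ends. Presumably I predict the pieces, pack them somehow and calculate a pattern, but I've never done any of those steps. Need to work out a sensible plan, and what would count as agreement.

Start with the two rods as a parallel heterodimer in ColabFold, since these are intermediate filament proteins. Predict the glycine-rich ends separately. The default search can leave repeats almost unaligned, so if they come out as coil with thin coverage, retry with a Jackhmmer alignment before omitting them. They may really be disordered, so test any fold against your patterns.

Straighten the coiled coil along the fibre axis, pack copies in ChimeraX, and calculate cylindrically averaged intensities (Debye-style powder curves lose orientation), blurred to match your fibres' misalignment. For stretched threads, build idealised beta sheets with strands along the axis, because prediction won't capture that transition.

Agreement means matching positions within measurement error, directions and rough relative intensities after background subtraction. Expect about 5.15 Å meridional and 10 Å equatorial reflections when relaxed, with 4.7 Å equatorial appearing on stretching. Almost any coiled coil gives the first two, so claim a particular packing only if it beats alternatives, especially at low angles.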